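An iron assay is meant to tell you how much magnetic nanoparticle a fluid contains, so you can calculate heating per gram. But warm citric acid, used as a stabilizer, can etch the particles. The dissolved iron barely heats, yet still counts, and you overestimate particle mass.

Likewise, surface sulfur is meant to report how much thiol you've grafted to a thin film on gold. At high thiol concentrations, much of it is attached to the metal instead. Both assays count an element correctly while ignoring what state it's in.

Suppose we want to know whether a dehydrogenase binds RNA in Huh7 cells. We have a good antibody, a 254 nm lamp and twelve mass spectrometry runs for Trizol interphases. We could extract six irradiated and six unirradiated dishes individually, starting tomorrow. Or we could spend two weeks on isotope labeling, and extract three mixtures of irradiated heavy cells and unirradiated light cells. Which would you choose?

Ask what the detector can distinguish. If it reports identity alone, molecules in the wrong state swell the answer. Free dehydrogenase yields peptides just as crosslinked dehydrogenase does, so it corresponds to the dissolved iron or the sulfur on gold. And here is something you couldn't deduce from those cases: more free protein reaches the interphase after UV. Individually extracted controls miss that increase, so six replicates could make you very confident of binding that isn't there.

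Take the second route, mixing equal amounts so both populations share one background. The bound fraction of recovered enzyme is then (heavy − light)/(heavy + light), and even threefold enrichment means only half is bound. Next, use your antibody on equal aliquots run with and without RNase. Say "binds RNA" only when digestion shifts enzyme into the band at its normal mass.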